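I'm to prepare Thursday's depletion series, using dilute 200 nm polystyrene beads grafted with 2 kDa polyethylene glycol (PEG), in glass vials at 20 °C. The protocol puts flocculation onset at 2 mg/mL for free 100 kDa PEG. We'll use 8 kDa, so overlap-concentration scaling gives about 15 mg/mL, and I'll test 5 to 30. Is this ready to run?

My whole range hangs on a number carried over from a different kind of material. Such numbers bring their source's properties along, making the newcomer seem more familiar than it is. Cholesterol assays have this trouble: expectations from human serum overstate one transporter's contribution with mouse serum, possibly because mouse serum has less of its preferred acceptor.

My source is long chains, which work at low doses, so I've probably aimed low. I could get a rack of dispersed samples and decide that short PEG doesn't work.

Reasoning won't give me the size of the gap. On these beads, 2–8 kDa PEG needs 40–50 times the mass concentration of 100 kDa, or about 80–100 mg/mL. The evidence is thin, and the explanation, that small coils slip into the grafted layer, is untested. Still, the plan isn't ready. I'll make a 300 mg/mL stock, test 0, 40, 60, 80, 100, 125 and 150 mg/mL at our working bead concentration, and look for rapid settling.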